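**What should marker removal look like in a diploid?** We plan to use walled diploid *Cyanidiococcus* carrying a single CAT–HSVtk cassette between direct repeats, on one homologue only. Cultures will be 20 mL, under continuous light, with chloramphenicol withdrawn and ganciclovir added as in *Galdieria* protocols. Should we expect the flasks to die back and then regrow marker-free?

**Best answer:** People usually worry that a diploid needs two excisions, but you have just one cassette to lose.

I'd question the drug's credentials, which come from a different genus. Sensitivity in one organism doesn't guarantee it in a relative, and selection for a rare loss fails if the other cells keep dividing, even somewhat slowly.

I suspect you'll see no dieback, just slightly delayed growth of cells that still carry the marker, which you could mistake for fast recovery. Ganciclovir only slightly inhibits haploid CAT–HSVtk *Cyanidiococcus*. The cause is unknown, and the response of walled diploids hasn't been established.

Success in *Galdieria* is a poor guide to HSVtk drugs in this genus, so start with 5-fluoro-2′-deoxyuridine (5-FdU). In the haploid, 10 µg/mL gives the pattern you describe: most marked cells die within seven days, wild type survives, and marker-free cells emerge at about day 21. For your diploid, run twofold steps around that dose on marked and unmarked cells, with drug-free controls. A usable dose should kill only the marked ones by day 7. Keep that flask, and confirm excision in the eventual clones by PCR. If every dose just slows growth, try another HSVtk substrate.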